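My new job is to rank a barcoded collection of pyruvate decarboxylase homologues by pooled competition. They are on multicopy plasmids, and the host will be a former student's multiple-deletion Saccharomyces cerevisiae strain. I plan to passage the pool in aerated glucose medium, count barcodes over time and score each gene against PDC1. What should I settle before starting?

Barcode shifts reflect growth differences, and inherited hosts like this can cap growth so that enzymes roughly 30-fold apart look equal. Scoring against PDC1 would never show me that cap. So I'll first measure replicate growth rates separately in the pool's medium, using empty vector, PDC1, a weak but functional homologue and the wild-type parent. I want PDC1 clearly ahead of the weak homologue, at around 70% of the parent's rate or above. If so, I'll pool. If it falls far short, I'll assay extracts, or rebuild the deletions in a healthy parent and check again.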